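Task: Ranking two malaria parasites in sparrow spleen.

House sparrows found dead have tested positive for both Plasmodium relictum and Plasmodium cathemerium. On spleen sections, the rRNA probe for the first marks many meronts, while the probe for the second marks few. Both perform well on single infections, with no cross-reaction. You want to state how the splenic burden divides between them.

Caution: Sparse labelling may reflect the probe. Successful controls do not guarantee complete detection in doubly infected tissue, and adding the two counts hides whatever was missed.

Action: Hybridize a neighbouring section from each spleen with a probe recognizing all Plasmodium. Skip no bird, since losses appear unpredictably. Over matched areas, subtract both species counts from the genus count and label the remainder unassigned. Express all three as fractions of the genus count. If the remainder exceeds the scatter among repeat genus slides, rank a species first only when its own fraction clearly tops half.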